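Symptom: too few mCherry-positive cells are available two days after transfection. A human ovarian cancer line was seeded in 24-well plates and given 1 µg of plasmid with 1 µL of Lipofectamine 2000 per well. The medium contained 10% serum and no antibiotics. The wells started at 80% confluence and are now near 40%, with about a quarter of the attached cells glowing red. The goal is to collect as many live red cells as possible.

Lipofection may be driving these cells into apoptosis despite the mild medium. Block the responsible caspases by adding Q-VD-OPh to 100 µM, 20 minutes ahead of the complexes. For 500 µL, use 1 µL of a 50 mM DMSO stock. Leave it in for 48 hours, including it in any fresh medium. Both survival and the red fraction can rise substantially. Few lines have been tested, so compare against DMSO alone, counting floating and attached cells together. Skip this remedy if you are studying a caspase-dependent process.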